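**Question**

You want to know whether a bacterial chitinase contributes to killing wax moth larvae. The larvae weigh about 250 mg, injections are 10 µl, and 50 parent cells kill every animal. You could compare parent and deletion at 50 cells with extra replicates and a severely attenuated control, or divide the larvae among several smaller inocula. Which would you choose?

**Model answer**

An outcome already at maximum may stay there when its cause weakens. Cells that lose most of the receptor US28, for instance, keep much of its signal, probably because little receptor is needed. Here, a partly disabled bacterium might still overwhelm every larva, and the chitinase would wrongly appear irrelevant.

I would choose the smaller inocula. In flies, even a few dozen cells can conceal attenuation, and neither replication nor a severe control excludes this. In larvae it is a suspicion to test. I would dilute the parent in threefold steps to 90–95% mortality, then compare strains there and threefold higher, plating to confirm equal doses. A masked defect should appear as later or fewer deaths at the lower dose.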